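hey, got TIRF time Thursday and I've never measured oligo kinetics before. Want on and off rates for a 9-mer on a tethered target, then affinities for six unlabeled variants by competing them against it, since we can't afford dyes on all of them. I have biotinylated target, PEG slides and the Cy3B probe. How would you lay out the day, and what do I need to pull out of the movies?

Spend the morning on the labeled probe and the afternoon on competition, keeping buffer and temperature fixed. Coat with 0.2 mg/mL streptavidin, wash, and add 10 to 50 pM target until you have well-separated spots. Start with Tris buffer containing 10 mM magnesium, Trolox and an oxygen scavenger, using 100 ms frames and ten-minute movies.

Record 2, 5, 10 and 20 nM probe, plus a no-target channel for sticking. Repeat one at half power, and keep the power down if events get longer, because that indicates bleaching.

Extract bright and dark durations at each site, correcting for drift, bridging single-frame dropouts and treating events cut off by the movie as censored. The off-rate is the inverse mean bright time without competitor. The on-rate is the slope of inverse mean dark time against concentration, typically a few million per molar per second.

For competition, hold the probe near 10 nM and try each variant at 0.1, 1 and 10 µM, washing and rechecking the baseline between variants. If a variant only blocks empty sites, mean dark time increases by a factor of 1 + C/Kd, where C is competitor concentration. Weak variants may only give a lower limit on Kd. Well-matched competitors can also shorten bright times, probably by displacing the probe even without a toehold. That may not happen with your target and buffer, so check at every concentration. If they fall, try shorter frames and fit Kd at concentrations where they barely change, since missed events inflate dark times and exaggerate affinity.

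Premix dilutions on Wednesday, add scavenger just before imaging, and analyze your first movie before continuing. If time runs short, do every variant at 1 µM first.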